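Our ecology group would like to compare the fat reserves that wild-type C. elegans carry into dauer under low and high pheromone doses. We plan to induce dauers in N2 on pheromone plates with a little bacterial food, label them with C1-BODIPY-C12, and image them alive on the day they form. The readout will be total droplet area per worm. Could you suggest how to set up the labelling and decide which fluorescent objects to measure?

Begin with an analysis that retains the bright objects. Automatically rejecting them as gut granules could remove much of the fat you want to measure. In fresh daf-2 dauers given this dye from L1 at 25°C, they are chiefly lipid droplets. That has not been established for pheromone-induced wild-type dauers, and being at the same stage does not guarantee the same labelling, so your experiment needs a control.

Put the dye in the food from L1, because the animals stop eating as dauers. At each pheromone dose, raise glo-4 animals, which lack gut granules, alongside N2. Image dauers of equal age with the same dye concentration and microscope settings. If the glo-4 strain will take time to obtain, a quicker but less direct check is to compare object size and distribution with siblings fixed for Oil Red O.

Let the mutant decide the scoring. If the bright objects vanish in glo-4, exclude them as granules. If the pattern persists, granules contribute little, and you should include the bright objects in your droplet area.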